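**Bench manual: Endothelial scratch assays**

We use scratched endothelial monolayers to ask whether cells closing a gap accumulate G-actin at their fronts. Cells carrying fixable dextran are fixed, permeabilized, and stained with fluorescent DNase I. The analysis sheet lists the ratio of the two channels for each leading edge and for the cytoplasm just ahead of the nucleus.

These readings arise from DNase I binding monomers, pointed ends, and mitochondria together, and dividing by dextran cannot separate them.

1. Before fixing sister monolayers, expose them to 1% Triton X-100 in cytoskeleton-preserving buffer for 3–5 minutes and rinse, so monomer escapes.
2. Stain and image both sets alike, so background-subtracted intensities can be compared.
3. Calculate extracted/fixed-first mean DNase I per region to obtain the non-extractable share.
4. Record both shares, because a larger one at the edge can mimic front enrichment, while a larger inner one can conceal it.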